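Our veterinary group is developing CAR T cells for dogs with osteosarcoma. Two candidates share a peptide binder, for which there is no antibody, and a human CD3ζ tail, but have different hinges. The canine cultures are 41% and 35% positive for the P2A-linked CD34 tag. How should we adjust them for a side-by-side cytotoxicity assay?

Adjust them only after detecting the CAR itself. Either construct could produce plenty of tag and hardly any receptor, making a good hinge appear useless. Run equal protein from both cultures and the same dog's untransduced cells on a reducing blot, probing for the human CD3ζ cytoplasmic domain. Divide each CAR band by its loading control and CD34-positive fraction. If these rough estimates of total receptor agree, match the percentages using untransduced cells. If one band is nearly absent, sequence that plasmid and retest without the tag before judging its hinge.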